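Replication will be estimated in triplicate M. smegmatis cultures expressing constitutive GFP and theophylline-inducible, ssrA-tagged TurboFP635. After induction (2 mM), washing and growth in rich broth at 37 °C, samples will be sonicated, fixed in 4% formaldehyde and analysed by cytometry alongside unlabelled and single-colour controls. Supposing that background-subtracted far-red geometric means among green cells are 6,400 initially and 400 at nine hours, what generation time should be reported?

No generation time should be reported from these values alone; they give only an apparent value of 2.25 hours, which is a lower bound. The fall from 6,400 to 400 is sixteenfold, or four halvings in nine hours, but halvings equal divisions only if the reporter is stable. The ssrA tag directs TurboFP635 to Clp proteases, so the signal will also fall in cells that never divide.

The resulting error could be large. A reporter half-life of nine hours would account for one of the four halvings, making the true generation time three hours, and a half-life of 4.5 hours would account for two, making it 4.5 hours. Constitutive GFP cannot correct for this because it is continually replenished, and the cytometry controls do not measure degradation.

The experiment will therefore be run with untagged TurboFP635, and the dilution rate checked against optical density and colony counts from the same cultures. If the tagged strain must be used, generation time will be taken from those growth measurements instead.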